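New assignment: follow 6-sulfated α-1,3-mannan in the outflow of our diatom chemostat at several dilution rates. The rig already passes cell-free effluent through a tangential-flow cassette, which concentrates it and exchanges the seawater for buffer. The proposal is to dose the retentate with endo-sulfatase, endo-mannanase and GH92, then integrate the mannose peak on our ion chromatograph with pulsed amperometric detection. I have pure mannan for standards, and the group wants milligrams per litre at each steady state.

A better detector cannot rescue a digestion that never happened. The cassette retains other polymers with the mannan, and active enzymes can be completely ineffective in such material. Our chromatograph separates things only after digestion, so I need a separation beforehand.

1. I will load a recorded volume of filtered outflow, starting with 200 mL, onto an anion exchanger. I will wash with 1.35 M NaCl, elute with 2.5 M and desalt. On the first run I will collect salt steps and acid-hydrolyse portions to find the mannose-rich ones, since our strain and resin may behave differently.

2. I will digest with the three enzymes at 0.01–0.1 mg/mL in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and sea salts for calcium. A parallel tube gets heat-killed enzymes.

3. I will add an exo-acting mannose-6-sulfate sulfatase. Without it, most of the product stays sulfated and never appears in the mannose peak. If I cannot obtain it, I will read reducing sugars with PAHBAH.

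4. I will subtract the control, calibrate against identically digested pure mannan, and scale up to the whole eluate. A known amount run through the column gives me recovery, probably near 80%. Concentration is then eluate mass divided by the product of fractional recovery and outflow volume. Weighing isolated material is no substitute, as preparative yield can be far lower.

5. Wherever I see no signal, I will add equal mannan spikes to the purified sample and to buffer. If the sample gains less, I will purify further.

The case for the column rests on a qualitative observation, with no inhibitor identified, so I will also digest some spiked retentate to see how ours behaves. Only a purified sample with the right readout and good spike recovery gets "not detected." Other blanks go down as inconclusive, and I will not plot them as zeros.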